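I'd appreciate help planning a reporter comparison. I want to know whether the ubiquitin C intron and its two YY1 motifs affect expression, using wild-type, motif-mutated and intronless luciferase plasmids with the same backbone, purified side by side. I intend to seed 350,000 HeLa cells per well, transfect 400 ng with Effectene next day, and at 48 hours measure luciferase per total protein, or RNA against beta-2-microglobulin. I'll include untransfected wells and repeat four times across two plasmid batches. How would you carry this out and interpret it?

Let's follow the plasmid from tube to signal. At 400 ng, the intronless construct supplies roughly 10–20% more copies because it is shorter, which is small beside a severalfold effect. Only some DNA reaches nuclei, and total protein doesn't correct for that. Could delivery differ by construct? It would have to do so consistently across four transfections and two batches. With a shared backbone and parallel purification, that is unlikely to produce a twofold difference, although it could blur one of 20%.

Next the DNA is transcribed, and the RNA is spliced, retained or degraded. An unspliced leader may translate poorly, so motif mutations could lower luciferase through splicing as well as transcription. Both are real effects on expression, and RT-PCR across the intron helps distinguish them.

When we extract RNA, some plasmid comes along and can amplify just like luciferase cDNA, flattening differences. Untransfected wells won't reveal this, so we use DNase and reactions without reverse transcriptase, ideally finding them at least five cycles later than the samples.

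I would run the comparison as planned. We seed six-well plates, check that the preparations are similarly supercoiled, and transfect all constructs together at a fixed DNA, enhancer and Effectene ratio. At 48 hours we read luciferase in its linear range, subtract untransfected background and divide by protein. For RNA, we use one luciferase coding-region amplicon for all constructs, normalized to beta-2-microglobulin. We express everything relative to wild type within each experiment.

A clear drop without the intron in both batches means the intron enhances expression. A drop in the motif mutant means those sequences contribute, and an intermediate value suggests other intron features matter too. If RNA and luciferase fall together, the effect is on transcript production or stability, while a larger luciferase fall points to splicing, export or translation. Attributing it to YY1 itself would take binding or knockdown evidence.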